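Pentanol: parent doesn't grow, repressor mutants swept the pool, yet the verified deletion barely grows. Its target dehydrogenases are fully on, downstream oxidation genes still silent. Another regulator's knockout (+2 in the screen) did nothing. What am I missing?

You are probably missing the double deletion, with the +2 regulator knocked out in your deletion strain. The first deletion should let cells oxidize pentanol to valerate, but they gain little until they can activate and degrade that acid. Even barely growing mutants can sweep a pool in which nothing else grows.

I would consider these explanations, in order:

1. A second repressor holds the downstream genes off. If you tested the +2 knockout in the parent, its failure says little because the dehydrogenases were still repressed. It is only a candidate, but a stronger one if it lies beside those genes or scores well on related substrates and not on your control. If it was already a double, set it aside.
2. The downstream genes need an activator that valerate induces poorly. That calls for a gain-of-function allele or promoter replacement, which a knockout screen would usually miss. In E. coli, for example, growth on valerate typically requires constitutive atoC as well as loss of fadR.
3. The insertions did something the deletion does not, such as driving adjacent genes. Enrichment in one orientation would suggest this, and rebuilding the insertion in a fresh parent would test it.
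4. The pool shared the work, with other mutants consuming the acid. In that case, purified winners will also grow poorly alone.

Compare the double with both singles and the parent on pentanol, butanol and hexanol, and check that the downstream transcripts appear. Meanwhile, test the deletion on 5 to 10 mM valerate and look for valerate in its pentanol supernatant. Accumulation with no growth on the acid confirms a downstream block.

If the double is no better, isolate several winners, confirm growth on pentanol, and sequence their whole genomes alongside the parent, since barcodes would not reveal a spontaneous second change. Rebuild recurring mutations in your deletion.

If you cannot recover winners, plate about a billion deletion cells on pentanol and sequence independent suppressors, or express the downstream operon from an inducible promoter. Keep pentanol around 5 to 10 mM in sealed vessels with ample headspace, since it is both volatile and toxic.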